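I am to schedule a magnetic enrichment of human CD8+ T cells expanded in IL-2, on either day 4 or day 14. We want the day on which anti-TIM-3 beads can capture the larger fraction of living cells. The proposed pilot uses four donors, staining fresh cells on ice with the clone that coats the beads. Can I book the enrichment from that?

I would be comparing cultures of different ages with a probe that stays outside the cell. Anything behind the membrane will be invisible, which misleads whenever the answer depends on the whole contents. That could easily matter with these cells, since late effectors keep much of their TIM-3 inside, and surface signal can drop while total protein climbs.

But our purpose is capture of living cells. A bead cannot reach internal TIM-3 any more than the staining antibody can. However large the hidden pool becomes, it will pull no extra cells onto the magnet.

Surface TIM-3 is therefore the quantity I need. I will stain with saturating antibody for 30 minutes on ice, gate on live CD8+ cells, set the threshold with a fluorescence-minus-one control, and book the day with the larger positive fraction.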